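An intervention that changes how a signal is generated can seem to change the event being signalled. Worm germ cells lacking two particular RNA regulators enter meiosis without showing the customary marker, HIM-3. The reason is unknown, but scoring that marker alone suggests a block that isn't there.

Prostate cancer cells on anti-androgens can turn more resazurin into fluorescent product without multiplying, possibly through cytoplasmic enzymes. DNA measurements expose the false growth. What these cases share is an indicator that has parted company with its subject.

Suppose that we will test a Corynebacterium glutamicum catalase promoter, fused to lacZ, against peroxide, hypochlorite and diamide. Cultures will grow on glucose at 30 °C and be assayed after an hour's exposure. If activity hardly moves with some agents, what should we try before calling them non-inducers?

Here the oxidant is the intervention and enzyme activity the indicator. In mycobacteria, oxidants can reduce β-galactosidase activity, probably by injuring the enzyme or translation. Suspect that here too each agent masks a different amount of induction, which viability, solvent and promoterless controls cannot detect.

1. Compare all agents by quantitative RT-PCR of the native transcript, in three independent cultures. A masked response should appear as increased mRNA.
2. Incubate untreated LacZ extract for an hour with each dose or its solvent.
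3. Expose a constitutive fusion likewise, measuring activity and lacZ mRNA.
4. Use enzyme readings only where the extract stays active and that fusion's activity holds relative to its mRNA.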